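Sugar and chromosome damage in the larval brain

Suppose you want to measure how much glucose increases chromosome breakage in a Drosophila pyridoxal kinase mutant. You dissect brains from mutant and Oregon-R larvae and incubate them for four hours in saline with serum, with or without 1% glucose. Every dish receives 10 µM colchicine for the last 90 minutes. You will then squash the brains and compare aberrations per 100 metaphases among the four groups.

In glucose-treated mutant brains, roughly two in five mitotic cells keep their spindles despite colchicine, while the controls lose theirs. Identical handling therefore gives unequal arrest and may leave fewer mutant metaphases to score. Include 1.7 mM tyrosine in all four groups throughout the incubation. It roughly halves the resistance without detectably changing breakage. Pyridoxal phosphate also improves arrest, but it suppresses the damage you are measuring, so keep it for rescue controls. Because the evidence is limited, stain parallel brains for tubulin and also score glucose-treated mutants without tyrosine.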